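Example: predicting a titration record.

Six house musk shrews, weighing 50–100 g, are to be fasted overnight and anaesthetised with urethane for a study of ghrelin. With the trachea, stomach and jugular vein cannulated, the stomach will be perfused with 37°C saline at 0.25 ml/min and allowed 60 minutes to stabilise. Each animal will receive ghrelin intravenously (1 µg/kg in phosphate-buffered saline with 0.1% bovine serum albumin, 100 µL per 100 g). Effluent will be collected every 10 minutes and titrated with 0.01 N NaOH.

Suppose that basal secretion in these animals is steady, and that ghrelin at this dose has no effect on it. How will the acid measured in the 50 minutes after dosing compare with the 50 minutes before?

Each 10-minute fraction contains about 2.5 ml of perfusate, and the NaOH needed to reach the endpoint measures the acid secreted into it. One microlitre of 0.01 N NaOH corresponds to 0.01 µmol of acid. The comparison is therefore between the sum of five fractions before dosing and the sum of five afterwards.

Since basal secretion is steady and ghrelin is taken to be inactive, the only remaining change is the injection itself. Could the fluid or its albumin shift secretion? A 50–100 g shrew receives 50–100 µL, which is roughly 1–2% of its blood volume. This is near-isotonic buffer at physiological pH, delivered through a cannula already in place in an anaesthetised animal, so there is no fresh needle prick or handling stress. The albumin amounts to 50–100 µg, against very roughly 100 mg already circulating in the plasma, and serves only to keep the peptide from sticking to tubes. Neither is a plausible stimulus for a measurable change in gastric acid.

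The fractions after dosing should thus require about the same volume of NaOH as those before, with small, unsystematic differences from collection and endpoint reading. The record will run flat through the injection. Acid output over the 50 minutes after dosing will be essentially equal to that over the preceding 50 minutes, and the baseline-subtracted response across the six animals will be about zero.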